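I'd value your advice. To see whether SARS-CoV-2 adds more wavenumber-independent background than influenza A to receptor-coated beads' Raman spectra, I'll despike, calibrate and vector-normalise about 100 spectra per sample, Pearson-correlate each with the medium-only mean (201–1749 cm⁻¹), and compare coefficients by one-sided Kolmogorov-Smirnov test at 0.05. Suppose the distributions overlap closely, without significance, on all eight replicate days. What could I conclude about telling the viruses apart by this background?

I'll start by following a flat background through the calculation. A wavenumber-independent background adds the same constant to every point. Vector normalisation then rescales the spectrum, and Pearson correlation subtracts its mean and divides by its spread. The constant and the scale factor both drop out exactly, so a spectrum with an enormous flat background gives the same coefficient as one without it.

Could anything leak through? Extra background brings shot noise, and a real background may slope or curve, either of which could shift the correlation. But those are indirect effects, and I couldn't use their absence to set a useful limit on the offset. Eight days of agreement would simply repeat the same blind spot.

If I switch to a measure that retains the offset, I have to ask what else differs from the medium-only reference. Focus, laser power and bead size mostly scale the signal, which a bead band can correct. Fluorescence from cell debris or differing culture media adds to it, however, and won't cancel against plain medium. That could plausibly rival any viral contribution.

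I could therefore conclude only that this test found no shift, in the direction tested, in how closely the spectral shapes resemble the reference. Whether flat background distinguishes the viruses would remain untested. I'd reanalyse the same spectra without centring or baseline subtraction, measuring intensity in band-free regions relative to a baseline-corrected bead peak, or fitting each as a scaled reference plus a constant. Uncentred cosine similarity would also respond, though less specifically. I'd then compare offsets across the eight days, using matched virus loads and mock preparations before attributing a difference to the viruses.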